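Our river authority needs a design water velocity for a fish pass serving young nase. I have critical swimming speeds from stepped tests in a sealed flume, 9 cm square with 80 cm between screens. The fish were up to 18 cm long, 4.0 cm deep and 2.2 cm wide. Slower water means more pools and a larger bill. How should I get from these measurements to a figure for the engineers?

Your largest fish occupied about 8.5% of the flume, since its frontal area is π × 4.0 × 2.2 / 4 = 6.9 cm². Although that meets the customary 10% limit, speeds measured so tightly can be roughly a fifth low, probably because flow accelerates past the body and the stroke changes. You could end up paying for unnecessary pools. The solid-blocking correction would leave most of that error, so settle the measurement first.

1. Borrow or build a section with about 2% blockage. Its side should be √(6.9/0.02), or 19 cm, with at least four body lengths, 72 cm, between screens.
2. Calibrate both flumes separately, then swim size-matched nase in each with identical increments and fatigue criteria.
3. If the results differ, base the design velocity on the roomy section's values, with your normal allowances for passage distance and weaker swimmers.

Do not simply scale up your old numbers. The likely size of the bias rests on juveniles of one carp species, and nase may respond differently.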